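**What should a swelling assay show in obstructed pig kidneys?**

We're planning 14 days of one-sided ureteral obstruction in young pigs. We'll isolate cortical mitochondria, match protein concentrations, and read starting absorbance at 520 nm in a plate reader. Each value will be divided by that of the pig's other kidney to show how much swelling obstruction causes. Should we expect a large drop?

**Best answer**

Your denominator comes from the treated animal, and a denominator that sinks with the numerator leaves a ratio looking flat. Lipid analysts run into this when they express the signalling lipid PIP2 relative to its precursor. Knocking down the enzymes that make PIP2 can, for unknown reasons, lower the precursor too and conceal the loss.

Your equivalent of the precursor is a kidney doing extra work amid circulating injury signals. You could therefore see only a small drop despite considerable damage.

Mice at 14 days can have markedly low absorbance on both sides, so agreement between kidneys may mean bilateral impairment. I can only suspect this in pigs, and you need time-matched, sham-operated animals to find out and to estimate the effect. Prepare all three kidney groups together, report absolute absorbance, and compare each side with sham using confidence intervals. Since purity also affects scattering, include EGTA and cyclosporin A controls before attributing low readings to permeability transition.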